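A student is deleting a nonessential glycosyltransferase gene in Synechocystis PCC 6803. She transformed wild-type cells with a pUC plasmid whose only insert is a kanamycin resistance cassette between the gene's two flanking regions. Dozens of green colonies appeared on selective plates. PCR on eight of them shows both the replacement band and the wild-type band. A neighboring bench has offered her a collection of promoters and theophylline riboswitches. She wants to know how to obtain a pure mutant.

Start from how two bands arise. A cell holds many chromosome copies, and recombination initially replaces only one or a few. Those copies confer resistance, so the cell forms a colony while still carrying wild-type ones.

In markerless editing with inducible Cas9, removing the remaining copies depends on cutting them. Persistent mixtures can then mean too little induced nuclease, while leak kills transformants. That is when Ptrc with its leader and the tight riboswitch B is useful.

Her plasmid, however, carries only a resistance cassette and its flanks. There is no nuclease whose expression needs balancing. Chromosome copies are distributed among daughters at division, and kanamycin favors cells that inherit more resistant copies. Because the gene is dispensable, repeated selection should remove the wild-type allele.

She should therefore segregate as usual. She can restreak single colonies for several rounds on increasing kanamycin, repeat the flanking PCR, and confirm absence of the gene with internal primers and a wild-type control. No curing step is needed, because pUC does not replicate in this host.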